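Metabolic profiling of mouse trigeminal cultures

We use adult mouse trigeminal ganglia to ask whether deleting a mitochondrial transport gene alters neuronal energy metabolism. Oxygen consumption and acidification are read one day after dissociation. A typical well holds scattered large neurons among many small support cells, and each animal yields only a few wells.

Most people would try neuronal enrichment first, sacrificing scarce cells. Yet in overnight adult rat dorsal root ganglion cultures, a neuronal minority can dominate even acidification. Mouse tissue needs its own test.

1. Plate on bare plastic, which non-neuronal cells grip tightly.
2. Soon afterward, rinse sister wells repeatedly to dislodge neurons.
3. Assay rinsed and untouched wells together the next day, so conditions match.
4. Stain to confirm that non-neuronal cells remain, because empty wells also read low.
5. Scale both rinsed rates to the untouched wells' non-neuronal count. If these are too small to explain the genotype difference, omit enrichment.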